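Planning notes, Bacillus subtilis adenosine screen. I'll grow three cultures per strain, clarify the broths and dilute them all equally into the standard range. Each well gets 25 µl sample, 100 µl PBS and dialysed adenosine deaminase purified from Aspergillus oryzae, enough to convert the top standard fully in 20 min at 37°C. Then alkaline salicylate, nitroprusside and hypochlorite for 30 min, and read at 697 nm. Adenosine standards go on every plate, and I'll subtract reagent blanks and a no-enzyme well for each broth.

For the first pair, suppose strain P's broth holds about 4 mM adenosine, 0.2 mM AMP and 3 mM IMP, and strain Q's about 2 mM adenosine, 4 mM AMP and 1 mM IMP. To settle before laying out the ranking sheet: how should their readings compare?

The source of the enzyme matters here. Unlike the mammalian enzyme, the classic Aspergillus oryzae adenosine deaminase has broad specificity and also deaminates AMP and other adenine nucleotides. That activity belongs to the protein itself, so purification and dialysis won't remove it. The no-enzyme wells won't correct for it either, because ammonia from AMP appears only when enzyme is added.

IMP has no amino group to release and contributes nothing. AMP adds at most 0.2 mM to P, which is negligible, but Q holds twice as much AMP as adenosine. With full conversion, P would read about 4.2 mM and Q about 6 mM in adenosine equivalents, although P really has twice as much adenosine.

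AMP may react more slowly than adenosine, so the exact figures depend on how far it gets in 20 minutes. However, converting only a little over half of it brings Q level with P, and with enough enzyme to finish the top standard, substantial conversion is likely. Equal dilution does nothing to change the proportions.

I should therefore expect Q to read close to or above P, up to roughly 1.4 times as high, which could put the wrong strain first. Before ranking, I'll switch to calf intestinal adenosine deaminase and confirm that an AMP-only well stays at blank, since contaminating phosphatase would bring the problem back. P should then read about twice Q.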